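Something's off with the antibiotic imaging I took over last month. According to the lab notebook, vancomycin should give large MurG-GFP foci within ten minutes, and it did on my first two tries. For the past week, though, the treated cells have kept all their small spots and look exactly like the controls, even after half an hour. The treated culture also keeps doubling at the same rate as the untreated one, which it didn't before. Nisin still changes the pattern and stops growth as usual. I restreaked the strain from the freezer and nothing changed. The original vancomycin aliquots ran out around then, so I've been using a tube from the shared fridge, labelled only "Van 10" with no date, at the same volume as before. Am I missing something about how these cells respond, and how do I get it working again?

The "Van 10" tube is almost certainly the problem. Your treated cells keep doubling, so they aren't getting an inhibitory dose, and the nisin response and fresh streak argue against a strain or imaging fault.

There are three likely explanations:

- It is more dilute than your old stock. "10" could mean 10 µg/mL or a 10× working solution rather than 10 mg/mL.
- It has deteriorated or become contaminated during an unknown time in the fridge.
- It is something else, such as vanillate, which is used as an inducer.

Make fresh vancomycin hydrochloride at 10 mg/mL in water, filter sterilise it, and freeze dated, single-use aliquots at −20 °C. Recalculate the volume from the final concentration in the notebook. If none is recorded, start at 2 to 5 µg/mL, comfortably above the usual B. subtilis MIC of about 0.25 to 0.5 µg/mL.

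Split one exponential culture into untreated, fresh vancomycin and fridge tube samples. Image at 10 and 30 minutes and follow OD for an hour. If only the fresh stock gives foci and stops growth, you have your answer, and should repeat last week's experiments. If it fails too, run an MIC against the parent strain with a different lot of powder, which will separate bad drug from reduced susceptibility.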